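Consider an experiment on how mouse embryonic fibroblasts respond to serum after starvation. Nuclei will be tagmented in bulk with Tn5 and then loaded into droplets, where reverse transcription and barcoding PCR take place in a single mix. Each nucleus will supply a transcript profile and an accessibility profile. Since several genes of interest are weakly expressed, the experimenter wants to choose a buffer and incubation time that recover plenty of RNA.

Use 4 mM MgCl₂, and supplement the master mix before encapsulation with 1 µM unamplifiable decoy DNA and 0.5 µM of a 3′-blocked oligonucleotide complementary to the Tn5 adapter. These are final droplet concentrations. Reverse-transcribe at 42°C for 90 minutes.

Choosing conditions by RNA yield alone hides a cost. Raising MgCl₂ from 2 to 4 mM, or extending reverse transcription, recovers more RNA but lowers the ATAC fraction of reads in peaks (FRiP). The additives return FRiP to near its 2 mM value and preserve the RNA gain.

Is success certain? Not in every setup. The rescue holds for mouse fibroblast nuclei on one droplet platform, but is not established for other platforms, primers, Tn5 loads or additive doses. If yours differ, divide one tagmented preparation among 2 mM, 4 mM alone and 4 mM with both additives, each in duplicate. Compare FRiP and RNA UMIs per nucleus at equal depth, with one peak set and no FRiP filter. If the additives fail to reverse a drop, reduce magnesium or shorten reverse transcription. Otherwise, proceed with the full recipe.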